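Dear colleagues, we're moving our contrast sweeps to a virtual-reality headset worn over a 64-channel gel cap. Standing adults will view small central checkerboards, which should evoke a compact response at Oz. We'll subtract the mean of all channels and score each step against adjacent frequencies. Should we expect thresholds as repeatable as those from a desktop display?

You'll be reading one spot while letting every sensor contribute to its baseline. Such pooling brings in remote disturbances and does little about those common to the spot's neighbourhood. In your setup, strap movement and forehead tension could reach Oz through the mean, on top of the posterior background. Thresholds would probably rise and vary more, and you might reject a usable headset.

With ordinary grating sweeps, referencing to a tight cluster containing Oz can sacrifice less response than noise, improving z-scores and contrast threshold reliability. Your equipment needs its own check, because a rear strap that jostles electrodes individually would create noise that neighbours can't cancel.

Record two runs per pilot volunteer and repair bad channels. Analyse them as planned, then again after subtracting the mean of Oz, O1, O2, POz and Iz. If shared noise dominates, amplitudes should drop while z-scores rise. Switch if that happens and the runs agree better.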